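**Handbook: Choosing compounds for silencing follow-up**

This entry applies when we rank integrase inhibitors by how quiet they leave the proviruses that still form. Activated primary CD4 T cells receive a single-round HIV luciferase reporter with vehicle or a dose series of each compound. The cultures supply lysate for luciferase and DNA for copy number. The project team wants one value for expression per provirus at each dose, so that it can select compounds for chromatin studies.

1. Measure Alu-LTR copies per cell and protein-normalized luciferase together around day 3. Expressing cells appear to be outgrown later, leaving disproportionately silent proviruses. Alu-LTR qPCR excludes unintegrated DNA without waiting.
2. Express both measurements relative to vehicle, and divide luciferase by copies. Rank on this estimate of expression per provirus.
3. Repeat the qPCR around day 7 and divide by day 3 copies. If this retention rises with dose, late values describe only surviving proviruses.
4. Add neighboring days for close rankings, since evidence comes from few donors and day 3 may already include some selection.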